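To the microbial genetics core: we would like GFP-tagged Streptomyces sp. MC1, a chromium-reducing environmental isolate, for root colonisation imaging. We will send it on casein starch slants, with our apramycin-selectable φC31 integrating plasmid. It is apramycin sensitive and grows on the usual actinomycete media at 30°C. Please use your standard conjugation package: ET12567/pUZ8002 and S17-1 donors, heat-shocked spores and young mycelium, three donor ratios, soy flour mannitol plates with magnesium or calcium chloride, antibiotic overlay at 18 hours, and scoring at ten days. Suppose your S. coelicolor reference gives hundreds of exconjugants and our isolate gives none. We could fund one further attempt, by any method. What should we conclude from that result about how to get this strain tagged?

Hundreds of reference exconjugants would tell me that the donors and plasmid work. Assuming about a hundred million recipients, that is a frequency of a few per million. MC1 would need to be only a few hundredfold less efficient to give empty plates, a gap that mating conditions alone could plausibly produce.

Restriction is an obvious suspect, but ET12567 already avoids methyl-specific restriction, and other systems would probably attack electroporated double-stranded DNA at least as hard. A missing φC31 attachment site is possible, although the site lies in a widely conserved gene and secondary sites often serve. Poor germination or heat injury would not explain failure with mycelium, and three ratios make a simple donor shortage unlikely.

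What strikes me is that these apparently numerous conditions all share one base medium and one overlay time. Within those 18 hours, the partners must make contact, transfer the plasmid, integrate it and express resistance. A recipient doubling every two hours expands about five hundredfold, whereas one doubling every six expands eightfold. Medium can therefore shift the balance enormously, and it also affects the hyphal surface and the production of antibiotics that could kill the donor. Changing the salt leaves most of that untested, and a later overlay would not rescue dead donors.

Protoplast transformation would require us to get wall digestion, DNA uptake and regeneration right in an unfamiliar strain, all in one attempt. Electroporation has similarly strain-dependent requirements. Both look like longer odds than changing the agar. MC1 is already maintained on casein starch, and because E. coli cannot use starch, I would expect that medium to favour the recipient and restrain donor overgrowth.

I would conclude only that conjugation failed on soy flour mannitol, and spend the remaining attempt on conjugation on casein starch agar with magnesium chloride, using ET12567/pUZ8002 and the same plasmid. I would include the reference on that agar and confirm integration by PCR in purified, donor-free colonies. I am fairly confident that the first result would not justify abandoning conjugation, though I would put the chance of this next attempt succeeding at only about even.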